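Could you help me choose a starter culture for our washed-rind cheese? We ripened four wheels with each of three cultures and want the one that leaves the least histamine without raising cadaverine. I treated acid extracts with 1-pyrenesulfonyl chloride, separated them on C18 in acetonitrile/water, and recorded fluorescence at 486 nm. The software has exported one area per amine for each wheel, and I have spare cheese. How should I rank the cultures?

Go back to the raw traces before ranking anything, because that export probably omits some histamine. This label can turn histamine into three well-spaced, excimer-emitting products of identical doubly labelled mass, whereas cadaverine and putrescine yield one apiece. Two tend to emerge early and resemble impurities. The third closely follows cadaverine, so a histamine-rich cheese can falsely appear rich in cadaverine.

Start by injecting each amine on its own at several concentrations, with a reagent blank. Across the full run, accept every histamine peak that rises with concentration and has excimer emission. Trust your own count, as the pattern has not been widely checked.

Next, tune the gradient to a resolution of 1.5 or better between cadaverine and the following peak. Rerun as needed and total the histamine areas for calibrants and cheeses alike. A single peak misleads if its fraction varies.

Finally, compare slopes in spiked cheese and solvent. If they disagree, use standard addition before extraction, taking concentration as intercept divided by slope. Verify recovery with separate spikes, then compare cultures using wheels as replicates.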